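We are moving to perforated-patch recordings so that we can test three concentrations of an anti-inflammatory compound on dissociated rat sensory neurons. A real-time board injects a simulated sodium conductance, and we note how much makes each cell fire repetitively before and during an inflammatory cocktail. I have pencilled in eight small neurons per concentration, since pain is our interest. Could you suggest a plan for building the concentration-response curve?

Build the curve from neurons above about 30 µm. Perforated patch does not remove the difficulty with small cells, which start near their tipping point. Mediators roughly halve the conductance that larger cells need, but lower it only slightly in small ones, leaving little to block.

Choose transiently spiking cells that added conductance can convert. Fix temperature and channel kinetics, and reset the membrane to −65 mV in each condition. With two-second steps, raise the conductance, rechecking rheobase, until rheobasic stimulation evokes more than three spikes. Divide by capacitance to obtain g*, then repeat during the cocktail at that condition's own rheobase.

Plot Δ = g*(before) − g*(during) against concentration, including vehicle and accounting for baseline. Cells that become repetitive unaided score zero and stay in, which rules out log ratios.

Even with larger cells, detecting half block takes roughly 15–25 per group. The evidence is limited, so pilot the vehicle shift and drift in your configuration. If the compound's target occurs only in small neurons, use many more of those or another readout.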